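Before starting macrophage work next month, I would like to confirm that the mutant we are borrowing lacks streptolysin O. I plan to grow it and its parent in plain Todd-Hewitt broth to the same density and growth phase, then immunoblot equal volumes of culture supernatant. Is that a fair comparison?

Yes, it is. Equal input becomes questionable when macrophages can ingest the strains differently, or when serum opsonization changes uptake and IL-1β release. Your samples come straight from broth, with neither cells nor serum present, so matching density and volume is appropriate.

Run the supernatants on one gel beside uninoculated medium, and check loading and transfer with a total-protein stain. If the parent gives a clear band at the expected size and the mutant gives none, accept the strain as deficient and proceed.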